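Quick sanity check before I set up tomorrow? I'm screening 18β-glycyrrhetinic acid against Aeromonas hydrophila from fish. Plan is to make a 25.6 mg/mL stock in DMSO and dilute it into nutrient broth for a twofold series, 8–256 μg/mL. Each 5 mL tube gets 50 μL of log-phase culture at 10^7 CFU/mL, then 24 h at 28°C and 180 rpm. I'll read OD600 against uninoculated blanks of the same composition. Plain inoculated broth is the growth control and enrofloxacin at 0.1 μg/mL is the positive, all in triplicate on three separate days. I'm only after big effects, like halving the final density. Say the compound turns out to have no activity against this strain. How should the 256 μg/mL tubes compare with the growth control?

The top concentration is a 1:100 dilution of the stock, so those tubes contain 1% DMSO, which the growth control lacks. DMSO can inhibit bacteria, but substantial suppression generally takes several percent or more. To mislead this screen, it would have to roughly halve the final density. At 1%, a robust organism such as A. hydrophila should be slowed only slightly, if at all. Starting from about 10^5 CFU/mL, shaken cultures at 28°C should also reach stationary phase before 24 hours, allowing a slightly slower culture to catch up.

Solubility also deserves consideration. Glycyrrhetinic acid is hydrophobic and may cloud the broth at 256 μg/mL, adding to OD600. The blanks of the same composition should remove most of this contribution, provided they are incubated alongside the cultures and mixed in the same way before reading. Growth could alter the precipitate somewhat by shifting the pH, but the remaining error is likely to be small beside the turbidity of a fully grown culture.

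If the compound is inactive, the 256 μg/mL tubes should therefore reach about the same blank-corrected OD600 as the growth control, as a rough estimate within 10–20%, and nowhere near a halving. The plan is sound for the large effects sought. A 1% DMSO tube would be an easy way to document the solvent's contribution, but it is unlikely to change the reading.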